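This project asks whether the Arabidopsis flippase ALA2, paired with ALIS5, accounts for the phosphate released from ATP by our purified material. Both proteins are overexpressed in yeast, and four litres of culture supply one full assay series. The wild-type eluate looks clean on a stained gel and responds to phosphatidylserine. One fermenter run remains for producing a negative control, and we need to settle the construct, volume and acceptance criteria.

**Construct.** Our preferred control will carry glutamine in place of the glutamate in the actuator domain's dephosphorylation motif. Replacing the phosphorylated aspartate could waste the run. In yeast Drs2p–Cdc50p, that change severely reduces expression of both partners, whereas the glutamate mutant gives normal yields. A depleted preparation also loses accompanying contaminants, making its inactivity ambiguous. This evidence is qualitative and concerns one complex, so we will pilot both ALA2 mutants.

**Pilot.** Small cultures will be grown alongside wild type, and equal amounts of membrane protein will be blotted for ALA2 and ALIS5. Scarcity at this stage cannot be repaired during purification. Eluates representing equal culture volumes will then be quantified against serially diluted wild type.

**Scale.** We will calculate r as mutant yield per litre divided by wild-type yield per litre. The run requires 4/r litres, and any construct exceeding fermenter capacity will be dropped.

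**Acceptance.** The control must contain wild-type amounts of both subunits, have similar background per volume of equivalently prepared eluate, and show no increase on adding phosphatidylserine.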